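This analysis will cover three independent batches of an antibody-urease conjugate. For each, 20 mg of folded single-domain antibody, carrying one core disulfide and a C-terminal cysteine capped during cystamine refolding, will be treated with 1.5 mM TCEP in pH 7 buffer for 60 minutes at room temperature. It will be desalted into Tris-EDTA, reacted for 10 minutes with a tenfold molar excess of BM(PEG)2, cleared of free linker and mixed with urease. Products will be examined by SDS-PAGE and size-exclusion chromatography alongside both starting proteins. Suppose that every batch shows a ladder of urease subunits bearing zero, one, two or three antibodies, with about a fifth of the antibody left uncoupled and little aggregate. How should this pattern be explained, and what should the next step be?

The intended chemistry is that TCEP uncaps the terminal cysteine, excess bismaleimide gives it a linker with one free end, and that end reacts with a urease thiol. Each urease subunit has several accessible cysteines, so a distribution of loadings is expected.

One concern is that TCEP might also open the core disulfide, giving multiply activated, poorly folded antibody. That bond is buried in a folded domain, however, and should largely resist 1.5 mM TCEP for an hour at room temperature without denaturant. Extensive reduction would tend to produce bridged urease subunits and aggregate, which the clean ladder and chromatography argue against.

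The uncoupled fifth could reflect incomplete uncapping, maleimide hydrolysis, or a little antibody dimer formed during activation. Desalting and the tenfold linker excess limit interference by TCEP and dimerisation, and about 80% coupling shows that these losses are modest.

Modification of urease's active-site flap cysteine could reduce activity. It competes with other thiols at this low loading, so wholesale inactivation is unlikely, though activity should be measured.

The pattern is best explained as successful, reproducible conjugation, with zero to three antibodies attached per subunit at different cysteines. SDS dissociates the hexamer, so the unmodified band mostly represents subunits from conjugated particles, rather than free urease. The next step is to quench remaining maleimide and remove free antibody by size exclusion or diafiltration. The purified product can then be characterised for antibodies per hexamer (six times the mean subunit loading), antigen binding and urease activity against the starting proteins.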